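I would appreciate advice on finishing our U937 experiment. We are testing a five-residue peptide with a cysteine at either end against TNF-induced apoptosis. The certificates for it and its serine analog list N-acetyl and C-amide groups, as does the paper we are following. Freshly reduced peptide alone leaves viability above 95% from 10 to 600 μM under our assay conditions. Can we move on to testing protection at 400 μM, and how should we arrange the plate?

Yes, go ahead. Borrowing a published dose can go wrong when the original peptide was capped and the purchased one has free terminal cysteines, which may damage cells. Your material has both caps, matches the paper and is tolerated across the working range, so that concern does not apply.

Set up replicate wells for untreated cells, peptide alone, the TNF challenge alone, challenge plus peptide, and challenge plus serine analog. Include cell-free blanks. Reduce the peptide as you did for the titration, give all wells equal reductant carryover, and add peptide and challenge at the same time. Use 400 μM as your main dose, with lower and higher doses inside your tested range, because effective concentrations differ between models.

For ATP, subtract the blank from each reading and express the result as a percentage of the blank-subtracted untreated signal. Measure dead-cell staining in parallel. Improvement in both readouts over the challenge alone supports protection, while reduced staining without preserved ATP suggests delayed death. If the serine analog fails to rescue, that supports thiol dependence.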